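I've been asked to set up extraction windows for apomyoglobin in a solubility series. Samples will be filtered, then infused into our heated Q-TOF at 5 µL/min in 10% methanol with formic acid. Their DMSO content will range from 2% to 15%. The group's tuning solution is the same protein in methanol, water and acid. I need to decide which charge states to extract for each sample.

Filtering should keep precipitate from blocking the needle, so I can leave that worry. More awkward is an ingredient that is missing during setup and variable afterwards. A response needn't follow such an ingredient steadily, or even in one direction, so settings that suit one end of a series may miss at the other. Windows from our tune could work at 2% and make protein seem to vanish at 15%.

DMSO concentrates as droplets dry, but that doesn't guarantee extra charge. Below about 3% it does little, whereas around 5–15% it can lower charge even in acid-unfolded protein, by two to three at the upper end. Compaction probably explains this. Results aren't uniform across labs, so I'll map ours.

I'll merge a constant protein flow with DMSO and diluent streams, stepping their ratio at constant total flow. About forty one-second steps should do, with full spectra throughout and corrections for dilution and transit delay. At each sample's concentration I'll choose the adjacent states with the greatest sum. Then I'll flush and rerun the DMSO-free control to check for carryover.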